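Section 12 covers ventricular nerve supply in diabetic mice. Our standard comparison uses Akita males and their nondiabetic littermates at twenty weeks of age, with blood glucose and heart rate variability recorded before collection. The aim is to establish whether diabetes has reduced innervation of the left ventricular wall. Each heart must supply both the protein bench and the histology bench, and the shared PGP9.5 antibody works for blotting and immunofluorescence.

1. Allocate tissue to sections first. Cardiomyocytes make roughly three quarters of the PGP9.5 (UCHL1) in normal mouse myocardium, so blots cannot measure innervation, even in controls. Test frozen material by cryosectioning and post-fixing, since fibers may be damaged.
2. Stain PGP9.5 alongside troponin T and tyrosine hydroxylase to distinguish muscle from nerve.
3. Match region, depth and orientation, because each affects apparent density.
4. Threshold against myocytes in both groups and retain only fibers outside them. Whole-field intensity would include muscle protein.
5. Divide fiber area by myocardial area, average per heart, and normalize to the littermate mean. Record myocyte size, which also alters density.
6. Inspect the masks and confirm the trend with tyrosine hydroxylase to catch misclassified muscle.
7. With lysate alone, report tyrosine hydroxylase per total protein as sympathetic marker abundance, since content per fiber varies. Label PGP9.5 bands total myocardial UCHL1.
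8. Validate any bulk marker in denervated or cell-specific knockout tissue, because the share quoted above is provisional and comes from healthy young mice.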